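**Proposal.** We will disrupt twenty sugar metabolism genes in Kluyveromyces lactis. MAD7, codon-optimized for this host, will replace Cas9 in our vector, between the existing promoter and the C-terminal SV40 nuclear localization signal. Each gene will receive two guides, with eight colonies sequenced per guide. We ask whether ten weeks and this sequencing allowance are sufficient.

**Review.** Both estimates take it for granted that a new protein will travel as its predecessor did. Cargoes bearing identical tags can reach their destination in very different amounts, and a shortfall reads as low activity. Rapamycin, for instance, draws freely diffusing tagged proteins to a membrane anchor in minutes, yet hardly moves DAAM1, which is probably caught on the cytoskeleton.

Nothing suggests that MAD7 is caught in that way, but weak nuclear entry for any reason would leave gaps in your collection, and dispensable genes might be labelled essential.

In Komagataella phaffii, signal choice can decide whether MAD7 is usable: expect a few percent disruption with SV40 and often over half with the host's Set7 signal, which might either improve import or avoid a toxic nuclear excess. Host codon optimization can largely abolish editing there. These points rest on little evidence and need testing in your species.

Please add a pilot crossing both signals with your gene and two human-codon versions. Use one guide, note transformant yields, and score 40–70 colonies each. Set the budget and calendar after trying the winner on several real targets.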